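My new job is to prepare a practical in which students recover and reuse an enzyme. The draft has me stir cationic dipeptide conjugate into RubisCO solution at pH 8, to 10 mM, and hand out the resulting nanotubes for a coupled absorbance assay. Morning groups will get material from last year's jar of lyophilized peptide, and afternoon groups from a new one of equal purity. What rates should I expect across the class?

The enzyme is there from the moment the powder dissolves, so it experiences whatever state the carrier starts in. Purity tells me which molecules are in a jar, but not whether they have joined together. If separate molecules harm a protein and assembled ones don't, chemically identical supplies can give quite different results.

That applies to RubisCO, which is inhibited by these conjugates as monomers and hardly at all as nanotubes. Tubes can also form in stored powder. I therefore expect weak rates overall, with the morning groups possibly doing better. The afternoon students would blame their pipetting, or decide that the enzyme had spoiled over lunch. Giving everyone the old jar isn't dependable, because aging is inconsistent.

I need to finish assembly and clear away the monomer before any RubisCO goes in, since it will bind the completed surfaces anyway. I'll start five days ahead, sonicating each 10 mM peptide solution briefly and leaving it for three days at room temperature. After an hour at about 400,000 g and 4 °C, I'll discard the liquid and resuspend in fresh buffer. Both lots then get enzyme for 16–20 hours in the cold, another spin and resuspension, and an activity check before class.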